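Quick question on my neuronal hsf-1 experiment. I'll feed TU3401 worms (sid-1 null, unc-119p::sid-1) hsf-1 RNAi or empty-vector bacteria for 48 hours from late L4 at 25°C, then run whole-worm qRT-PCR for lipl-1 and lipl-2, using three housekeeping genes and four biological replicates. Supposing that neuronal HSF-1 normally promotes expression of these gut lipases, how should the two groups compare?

I picture a late L4 arriving on the RNAi lawn. It feeds, moults within hours and takes in double-stranded RNA continuously. Its gut cells lack SID-1 and respond poorly, while its neurons express SID-1 and import the RNA that reaches them. Over the first day or two, neuronal hsf-1 message falls and the protein follows. Knockdown will be partial, but 48 hours at 25°C is a reasonable window, and that warmth should keep HSF-1 engaged in the controls.

I wonder whether the epidermis is also affected, since unc-119 expression is not perfectly neuronal. To overturn my prediction, the leak would have to deplete epidermal HSF-1 substantially, and that loss would have to raise gut lipase expression enough to cancel the neuronal effect. That needs both a strong leak and an opposing pathway, and nothing here points to either. Leak could qualify a claim that neurons alone are responsible, but it is unlikely to change the direction.

Then I follow the worm to harvest. By now it is a day 2 adult surrounded by offspring, and lipl-1 and lipl-2 are strongly induced by fasting. An exhausted lawn or a few hours in buffer could swamp the difference, while many larvae in the sample would blur it. A few minutes of washing should do little, though, so ample food and prompt freezing of the adults, separated from larvae, are enough. Because these lipases are expressed mainly in the gut, using whole adults will not greatly dilute their fold change.

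I expect lipl-1 and lipl-2 mRNA to be lower in the hsf-1 RNAi group than in the empty-vector group after normalisation. The drop should be partial, since some neuronal HSF-1 remains and the gut has other inputs to these genes. Whole-worm hsf-1 mRNA may barely change even when the neuronal knockdown has worked.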